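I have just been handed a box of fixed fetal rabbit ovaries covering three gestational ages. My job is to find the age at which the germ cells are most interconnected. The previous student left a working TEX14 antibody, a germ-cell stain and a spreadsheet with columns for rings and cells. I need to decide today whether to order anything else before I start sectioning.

I need a RacGAP antibody that works in rabbit. In mice, TEX14 marks only about half of early ovarian bridges and most later ones, so counting it could make my oldest samples look best connected simply because their bridges are mature. I don't know that rabbits share this lag, so I'll check at each age. With TEX14 switched off, I'll count RacGAP rings joining two germ cells and divide by germ-cell number. That decides the peak. Afterward, I'll record the fraction carrying any TEX14 in its own column, as maturity.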